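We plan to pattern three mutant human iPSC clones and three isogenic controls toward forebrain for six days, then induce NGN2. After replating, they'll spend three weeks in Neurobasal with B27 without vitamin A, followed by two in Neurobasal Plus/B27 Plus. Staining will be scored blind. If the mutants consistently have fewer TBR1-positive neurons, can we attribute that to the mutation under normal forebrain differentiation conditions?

A quirk of one clone is the usual objection, but agreement across three per genotype answers it.

Whenever identity is scored after a medium change, I ask whether the new medium could have redirected the cells. That requires cells still receptive to regional cues. Newly replated NGN2 neurons are receptive, and Plus drives them posterior and lowers TBR1, possibly through retinoids. A genotype difference might then reflect unequal sensitivity to that push.

Your design contains no such early exposure. After just one retinoid-free week, switching to Plus changes gene expression little, and your neurons will have had three, with patterning completed before induction. Keep the schedule and read the result in the ordinary way: it would support the conclusion that the mutation reduces the yield of TBR1-positive neurons in this forebrain model.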